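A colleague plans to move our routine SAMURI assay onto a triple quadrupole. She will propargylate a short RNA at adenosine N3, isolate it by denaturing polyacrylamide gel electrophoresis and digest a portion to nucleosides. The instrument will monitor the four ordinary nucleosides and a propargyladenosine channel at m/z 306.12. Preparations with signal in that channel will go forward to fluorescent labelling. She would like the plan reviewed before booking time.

Add a channel at m/z 296.13 before running anything. After gel purification, this RNA carries a gain of 28 Da instead of the original 38 Da. A targeted acquisition at 306.12 will miss that product even though it remains clickable. The ultraviolet trace won't rescue it, because it co-elutes with guanosine.

Also obtain intact masses directly after the one-hour reaction and after purification, with untreated RNA as the reference. Expect +38 Da and then +28 Da. React some undigested product with biotin azide and look for a gel shift relative to the same product left unclicked.

As for why the mass falls, the likeliest account is that water opens the modified ring and a formyl group then leaves. This rests on masses and reactivity, and a successful click would not prove it. It also remains open whether purification drives the change or simply takes long enough for it to occur. Neither uncertainty alters this assay. Monitor both ions, and send +28 Da preparations that click on to labelling.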